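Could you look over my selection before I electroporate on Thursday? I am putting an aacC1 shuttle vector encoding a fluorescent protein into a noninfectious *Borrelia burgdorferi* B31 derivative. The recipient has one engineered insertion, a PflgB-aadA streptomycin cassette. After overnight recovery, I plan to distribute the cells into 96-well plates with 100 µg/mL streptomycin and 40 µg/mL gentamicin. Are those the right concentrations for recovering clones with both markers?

Yes, go ahead with those doses. The gentamicin dose needs changing when the recipient carries the PflgB-aphI kanamycin cassette, which can raise the minimum inhibitory concentration about fourfold and let untransformed cells grow at 40 µg/mL. Such a parent calls for at least 80 µg/mL, tested on that strain beforehand. Your recipient carries only aadA, which gives no major protection against gentamicin. Keep streptomycin at 100 µg/mL and gentamicin at 40 µg/mL, include your normal no-DNA control, and confirm the vector in your clones by PCR.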